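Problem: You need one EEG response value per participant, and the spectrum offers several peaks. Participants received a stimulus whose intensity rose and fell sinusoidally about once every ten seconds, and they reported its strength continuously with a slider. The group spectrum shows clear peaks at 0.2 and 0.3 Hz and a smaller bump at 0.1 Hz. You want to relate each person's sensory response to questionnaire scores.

Likely cause: Continuous rating can add harmonic peaks while barely affecting the fundamental. Summing the peaks may therefore score the task.

Remedy: Measure 0.1 Hz alone, using data high-passed at about 0.02 Hz or lower.

First remove brief evoked responses, whose repetition can imitate an oscillation. Smooth each trial, s0, with a 0.5-second moving mean to get s1. Pass s1 through a 2-second median filter and a Gaussian filter (1-second full width at half maximum) to get s2. Keep s0 − s1 + s2, treating all conditions identically.

Fourier transform whole cycles, average log power across trials, and subtract the mean of the two adjacent unpadded bins from the value at 0.1 Hz. Before using the questionnaires, confirm that scores exceed zero across participants and that intertrial phase coherence beats a random-phase null. Sound may fail these checks, in which case report no reliable response.

Admit a harmonic only if it persists in runs without rating, and estimate it there. Evidence for this advice is limited, so without such runs, call the fundamental provisional and list harmonics separately as possibly task-related.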